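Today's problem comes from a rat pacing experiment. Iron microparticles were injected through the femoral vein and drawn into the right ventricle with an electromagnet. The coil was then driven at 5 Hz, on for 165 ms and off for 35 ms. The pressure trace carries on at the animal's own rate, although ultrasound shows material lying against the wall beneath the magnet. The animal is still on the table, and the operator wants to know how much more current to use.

Traces like this arise when particles are held against the wall almost continuously. With only 35 ms of rest, they probably have no chance to loosen, so the next pulse just squeezes a clump that is already in contact. Heart muscle seems to respond to sudden deformation. Think of the difference between leaning on a door and knocking on it. To knock twice, you have to lift your hand.

So before reaching for more current, turn the timing around. Give square pulses of 40 ms at twice the collection current, and leave the coil completely off for 160 ms. Measure the current to be sure that it reaches zero, and make sure the core does not stay magnetized. Don't add a trickle to guard against washout, because that pins the particles too.

Inject nothing further, and watch the pressure. If beats now lock to the pulses, the waveform was to blame. Expect at most about twenty seconds before capture fades. The knocking picture is an inference from limited evidence, which is why this direct check is worth making.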